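How can a repeat search miss much of a genome's repetitive DNA and still look right? I've been reading that the usual pipeline hunts for dispersed elements and short motifs, so long tandem arrays can escape. What I take from this is that a selective method's shortfall depends on the sample's makeup.

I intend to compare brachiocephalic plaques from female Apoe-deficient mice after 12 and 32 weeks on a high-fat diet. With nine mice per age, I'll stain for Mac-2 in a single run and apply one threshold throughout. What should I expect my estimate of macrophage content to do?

I'd be totalling a mixture through one identifying trait, so the reading will move whenever the mixture does. Mac-2 is my repeat search, and macrophages lacking galectin-3 are my arrays. The direction has to come from plaque biology: in males, about a third are negative at the earlier age and most at the later, and I suspect the same trend in females, though their slower-growing lesions may give different shares. I should expect an understated rise or even a fall, which I could mistake for macrophages disappearing.

Mac-2 covers a shrinking share of these cells, so I'll base the age comparison on CD68. I'll stain both markers plus nuclei in three to five sections per mouse and count entire plaques. Double-positive cells divided by all CD68-positive cells will go in a separate column, as a measure of phenotype.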